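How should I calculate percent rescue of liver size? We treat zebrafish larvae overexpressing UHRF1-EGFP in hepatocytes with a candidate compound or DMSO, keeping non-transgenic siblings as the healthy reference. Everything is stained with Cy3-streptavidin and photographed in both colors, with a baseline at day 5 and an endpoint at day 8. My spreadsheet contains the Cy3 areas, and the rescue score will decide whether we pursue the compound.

Remeasure first. These transgenic livers lose streptavidin staining by day 7, so a compound that merely preserved staining would appear to restore size.

Outline baseline transgenics separately in both colors. The geometric mean EGFP/Cy3 area ratio should have a confidence interval tightly around one, and ratios should not drift with size. If that holds, use EGFP for both transgenic arms and Cy3 for siblings. If not, use histology.

From the endpoint means, calculate rescue as 100 × (treated − DMSO) / (sibling − DMSO). Check some endpoint livers anatomically, since baseline agreement may not persist.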